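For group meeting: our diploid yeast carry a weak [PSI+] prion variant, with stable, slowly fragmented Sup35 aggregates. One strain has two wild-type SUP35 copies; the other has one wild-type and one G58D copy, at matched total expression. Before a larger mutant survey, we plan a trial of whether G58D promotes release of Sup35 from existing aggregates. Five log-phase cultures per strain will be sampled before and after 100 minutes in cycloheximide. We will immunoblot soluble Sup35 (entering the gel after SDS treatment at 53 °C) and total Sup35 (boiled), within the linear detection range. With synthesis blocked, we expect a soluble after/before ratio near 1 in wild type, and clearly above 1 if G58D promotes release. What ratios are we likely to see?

A ratio near 1 requires the soluble pool to stay constant once synthesis stops. That pool is supplied by synthesis and release, and drained by incorporation into aggregates. Cycloheximide removes the synthesis, but existing aggregate ends can continue capturing soluble Sup35.

The size of this drain follows from steady growth, during which aggregate mass must double every generation. For an illustrative doubling time of 100 minutes, net incorporation is about 0.7% of the aggregated pool per minute. If 25% of Sup35 is soluble, this removes about 2% of the soluble pool per minute. Continued first-order capture would leave roughly 0.1 of the starting amount after 100 minutes, or about 0.5 if half the protein were initially soluble. Release or declining capture would raise these values, but slow fragmentation does not remove the drain, because the existing ends already sustain it.

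Degradation would also lower soluble Sup35, although the boiled samples will reveal any substantial loss. Linear detection and matched expression make the measurements comparable, but neither prevents capture.

The same balance applies to the G58D strain. If it maintains aggregates during growth, its net flow is also initially into them. Its ratio can exceed 1 only if release later overtakes capture, so substantial release could still give a value below 1. Moreover, G58D could raise the ratio relative to wild type simply by being incorporated more slowly or by starting with a larger soluble pool. A higher ratio alone would therefore not establish release.

The expected wild-type ratio is thus well below 1, plausibly 0.1–0.5. The G58D ratio is likely to be higher but may also remain below 1. Before the survey, the trial should be run as a time course of soluble Sup35 as a fraction of total in both strains. A rise at constant total would demonstrate net release, whereas a slower decline should be scored as unresolved between greater release and weaker capture.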